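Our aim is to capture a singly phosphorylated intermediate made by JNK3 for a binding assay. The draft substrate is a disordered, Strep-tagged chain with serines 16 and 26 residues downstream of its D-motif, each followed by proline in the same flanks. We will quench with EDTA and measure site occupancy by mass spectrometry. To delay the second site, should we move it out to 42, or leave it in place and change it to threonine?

One proposal lengthens a tether, and the other makes the target less reactive. Extra length helps only if it appreciably reduces productive encounters, and over a modest span of flexible chain it may not. Your serines could then keep similar rates at 16 and 42. The singly phosphorylated pool would be a mixture of two isomers, and you might credit binding to the wrong one.

I would try threonine. JNK1 is fairly indifferent to spacing between about 13 and 43 residues downstream, though it strongly disfavours upstream sites. Its order comes chiefly from flanks and from reacting faster with serine. Your matched flanks should let that preference show. However, labs disagree on how well this holds, and I can only suspect that JNK3 shares it.

Run a small trial of the draft and both alternatives, fitting each site to 1 − exp(−kt). If the rule carries over, the substitution should increase r, the ratio of fast to slow rates, much more than the move does. Also check that replacing either site with alanine leaves the other's rate unchanged.

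If the sites are independent, a fraction r/(1 + r) of molecules takes the fast site first, so some of the other isomer is unavoidable. Quenching at 90% early-site occupancy leaves the late site 68% occupied when r is 2, and 21% when r is 10. Choose your quench time from the measured rates.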